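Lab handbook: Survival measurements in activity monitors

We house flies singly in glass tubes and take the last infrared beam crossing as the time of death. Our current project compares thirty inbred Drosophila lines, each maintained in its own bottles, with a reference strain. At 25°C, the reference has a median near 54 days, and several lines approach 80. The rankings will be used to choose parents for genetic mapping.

Line differences are normally read as genetic, but each line also brings its own infections into the tubes. Nora virus is frequent and easily missed, and an affected reference can make ordinary lines look roughly 30–60% longer-lived. A median in the fifties calls for investigation.

1. Screen every line by RT-qPCR, with positive and host gene controls. Use adults aged at least three weeks, because titres are often higher then.
2. If any line is positive, immerse embryos from all lines in 3% bleach for three minutes, so handling stays equal. Wash twice in distilled water, one minute per wash. Only agents outside the egg are removed.
3. Supply bacteria from fresh food or cultures, because feces from untested flies could reinfect the entire panel.
4. Allow at least two generations, and retest before loading monitors. Flip clean lines separately and test aged flies from each run, because handling can reintroduce virus.
5. Rank lines on medians from at least three clean cohorts. The size of Nora's effect rests on slim evidence, so compare old and new rankings to see what cleaning changed.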